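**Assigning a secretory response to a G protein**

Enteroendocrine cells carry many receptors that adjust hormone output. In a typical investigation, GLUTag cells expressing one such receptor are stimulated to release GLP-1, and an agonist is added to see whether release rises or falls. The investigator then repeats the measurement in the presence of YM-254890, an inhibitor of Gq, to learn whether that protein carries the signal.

The logic holds only if the inhibitor leaves the background stimulus untouched. Forskolin with IBMX seems to qualify, since it raises cAMP directly. Nevertheless, YM diminishes the resulting secretion without the receptor under study, even at 100 nM. A stimulatory receptor may thus seem falsely Gq-dependent, and rescue from an inhibitory one may be missed.

The better starting stimulus is 300 nM phorbol 12-myristate 13-acetate (PMA). By activating protein kinase C beyond Gq, it roughly quadruples release over two hours in 1 mM glucose, with no detectable loss under YM.

Choose the lowest YM dose that nearly eliminates the agonist's calcium response. Measure basal, PMA, and PMA-plus-agonist secretion with and without inhibitor, in receptor-bearing and control cells. After confirming that the PMA response is spared and the receptor's effect remains visible, compute 100 × (PMA-plus-agonist secretion / PMA secretion − 1) within each treatment. An effect diminished by YM indicates Gq involvement.

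This guidance rests on one cell line and one inhibitor. Elsewhere, begin by testing each stimulus against the inhibitor alone.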